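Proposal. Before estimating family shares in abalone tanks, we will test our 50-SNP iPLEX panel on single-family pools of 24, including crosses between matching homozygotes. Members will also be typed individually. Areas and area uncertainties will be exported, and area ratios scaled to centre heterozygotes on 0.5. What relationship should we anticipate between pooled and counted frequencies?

Review. You are calibrating at one point and testing out to the extremes. Any signal recorded for an absent component matters most at those extremes, where it imitates a real minority. Your matching-homozygote crosses lack one allele entirely, yet iPLEX will often give it some area, probably baseline noise. Expect agreement near 0.5, with low frequencies overstated and high ones understated at affected SNPs. You might wrongly blame stray larvae.

Please specify that each peak's uncertainty is subtracted from its area before any proportion is calculated, with totals under about 3 omitted and remaining negatives zeroed. This can sharpen homozygote clusters without much disturbing heterozygotes, which your own plots should confirm. Even then, a homozygote class may centre near 0.75, beyond the reach of heterozygote scaling. Convert pools by interpolating between each SNP's observed AA, AB and BB means, taken as 0, 0.5 and 1.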